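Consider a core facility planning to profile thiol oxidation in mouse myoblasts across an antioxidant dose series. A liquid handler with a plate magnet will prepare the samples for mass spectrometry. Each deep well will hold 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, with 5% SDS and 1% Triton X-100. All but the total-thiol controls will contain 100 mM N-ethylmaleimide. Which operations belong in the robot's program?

A first draft of the program would usually begin by dispensing alkaline buffer into every well. That transfer spends tips, time and well capacity unnecessarily. Ethanol-induced capture on carboxylate magnetic beads, known as SP3, is efficient in this MES and detergent mixture at pH 6.0, whether performed by hand or by machine. It also tolerates 100 mM N-ethylmaleimide, so one routine serves the entire plate.

Lysates should reach the deck with their DNA sheared and a 30-minute incubation at 55 °C completed. The robot adds 40 µl of beads at 50 µg/µl, followed by 400 µl of absolute ethanol. It mixes, collects the beads, withdraws the liquid and performs two washes with 80% ethanol.

Alkaline buffer is first required at digestion. The instrument dispenses 50 mM HEPES, pH 7.7, containing 2 µg each of trypsin and Lys-C per well. Afterward it collects the digest and pools it with a second elution, for an expected peptide yield of about half the input or more. Set bead addition as the program's first transfer.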